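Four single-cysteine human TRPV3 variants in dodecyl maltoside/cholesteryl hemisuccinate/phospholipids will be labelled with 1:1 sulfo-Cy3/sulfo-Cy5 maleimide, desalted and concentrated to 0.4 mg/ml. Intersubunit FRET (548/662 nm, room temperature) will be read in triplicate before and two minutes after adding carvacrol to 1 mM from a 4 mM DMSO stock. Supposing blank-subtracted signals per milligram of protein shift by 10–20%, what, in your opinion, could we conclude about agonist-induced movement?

Let's start with the addition. To reach 1 mM from a 4 mM stock, we must make the stock a quarter of the final volume. Our second reading is therefore in 25% DMSO, about 3.5 M, whereas our first is in none.

Could that move the signal by 10–20%? It easily could. Cyanine brightness depends on viscosity and local environment, and this much DMSO substantially raises viscosity while changing polarity and refractive index. It also alters detergent micelles and lipid packing, and may perturb the channel itself. Each labelled site has its own surroundings, so even different responses among the four variants could come from solvent. Subtracting a blank removes background, but leaves all these effects on the labelled protein.

We also dilute the protein from 0.4 to 0.3 mg/ml. Normalizing per milligram handles that if we use the final concentration. Otherwise, we introduce a 25% drop, larger than the effect we are interpreting.

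So we could conclude only that adding carvacrol together with DMSO changes the fluorescence, and we couldn't assign that change to agonist-induced movement. We should make a 200 mM to 1 M stock, giving 0.5–0.1% DMSO, and compare each variant with a matched vehicle addition at the same two minutes. Donor-only samples and direct Cy5 excitation would show whether carvacrol itself changes dye brightness. If a site-specific shift survives those corrections and depends on carvacrol concentration at constant DMSO, we can reasonably call it a conformational change.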